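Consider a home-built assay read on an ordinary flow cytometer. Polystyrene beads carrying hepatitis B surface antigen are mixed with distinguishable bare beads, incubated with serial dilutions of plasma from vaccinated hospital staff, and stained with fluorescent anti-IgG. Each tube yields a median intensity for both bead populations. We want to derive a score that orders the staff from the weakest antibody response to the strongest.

Start with what produces the light. Bare beads estimate background, so subtracting their intensity leaves the specific signal y. At reciprocal dilution d, it approximately follows

y = H / (1 + (d/E)^s),

where H is plateau height, E is the EC50 and s is the slope.

If antigen alone fixed H, extra antibody would merely increase E, making it a good score. Yet H can vary between polyclonal samples by orders of magnitude. Three consequences follow.

First, y = H/2 at d = E, whatever H may be. Dividing a curve by fifty leaves E untouched, so EC50 loses all the information carried by height.

Second, when d is much smaller than E, y approaches H. A reading on the flat portion therefore measures that person's own height and can still distinguish people.

Third, put x = log d and integrate from a point a on the plateau to a point where the signal has vanished. The sigmoid's symmetry gives

area ≈ H × (log E − a).

The area thus retains both height and position.

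To apply this, run eight fourfold dilutions from 1/25 and superimpose the unscaled curves. If they share a plateau, E remains usable. If they differ widely, leave H free in any fit and calculate

area = Σ ½(yᵢ + yᵢ₊₁)(xᵢ₊₁ − xᵢ)

between the same limits for everyone. For a one-tube score, use log(antigen-bead intensity / bare-bead intensity) near 1/100, provided replicates agree, since stronger plasma risks noise and prozone suppression. Titrate a positive pool in each run to monitor drift, and dilute further any samples that meet at an instrument or bead ceiling.

The algebra does not explain why H varies or prove that it tracks antibody, and experimental support is narrow. Finish by plotting each score against an independent quantitative assay and computing Spearman's correlation. If one tube ranks staff as well as the area does, it suffices, although that does not establish proportionality to concentration.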